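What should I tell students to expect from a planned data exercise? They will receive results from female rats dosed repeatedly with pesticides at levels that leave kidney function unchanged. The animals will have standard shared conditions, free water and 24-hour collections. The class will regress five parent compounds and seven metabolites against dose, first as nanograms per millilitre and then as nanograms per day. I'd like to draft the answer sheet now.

Kidney injury is what most people would ask about, but your doses exclude it.

The exercise corrects by calculation for something that the procedure has probably evened out beforehand. In that position there is little left to gain, yet the full uncertainty of the correcting measurement still has to be paid for.

Going from millilitres to days uses urine volume to remove dilution. After uniform housing and a complete day's sampling, much of the scatter probably lies in uptake, metabolism and assay recovery, and the volumes add errors from uncollected urine. If your sheet promises better fits, students with correct calculations will think they have blundered.

Tell them that R² may fall for most analytes, with parent compounds the likeliest to suffer. Polar metabolites may go either way, and any rise is likely to be only a few hundredths. The evidence is narrow, so don't specify how many will fall or how far.

Have them check volume for a dose trend, then estimate the within-group slope of log concentration on log volume, which must be below −0.5 for conversion to reduce log-scale scatter. Give full marks for retaining concentration unless a bootstrap of rats within dose groups shows a convincing gain from amount.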